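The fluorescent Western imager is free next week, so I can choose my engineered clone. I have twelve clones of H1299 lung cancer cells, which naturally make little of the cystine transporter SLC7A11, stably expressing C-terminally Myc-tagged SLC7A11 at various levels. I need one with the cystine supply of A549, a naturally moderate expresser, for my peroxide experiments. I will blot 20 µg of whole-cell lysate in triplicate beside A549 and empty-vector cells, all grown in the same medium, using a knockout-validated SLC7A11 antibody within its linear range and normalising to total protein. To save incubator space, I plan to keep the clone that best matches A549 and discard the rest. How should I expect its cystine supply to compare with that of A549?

Your blot will report SLC7A11 per microgram of total protein, pooled from every membrane in the cell. To turn that into cystine supply, you need a similar fraction of the protein to reach the surface in both lines, and each surface molecule to work at a similar rate.

The measurement itself looks sound. A validated antibody, linear detection and total-protein normalisation cover identity and loading, while the shared medium equalises the cystine on offer. The Myc tag could weaken detection if your antibody binds the extreme C-terminus, but otherwise matched bands should mean matched amounts.

Delivery to the surface is less secure. SLC7A11 must pair with SLC3A2 to get there, and you have raised only one half of that pair. Your added protein must compete with LAT1 and other light chains for the available partner, and the tag might also hinder trafficking. Molecules stranded inside still count on the blot. If, for illustration, a third reached the surface in your clone against two thirds in A549, identical bands would conceal a twofold difference in capacity.

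The transport rate may differ too, because cystine enters in exchange for intracellular glutamate. A549 lacks functional KEAP1, so its constitutive NRF2 activity supports a metabolism geared to importing and using cystine. Adding the transporter to H1299 does not recreate that programme. The glutamate gradient could differ either way, but limited pairing and trafficking would both lower uptake. A clone with a considerably stronger band could therefore be your true match, and you would have thrown it away.

I would expect the blot-matched clone to take up less cystine than A549. I am moderately confident of the direction, but cannot predict the size of the gap. Freeze all twelve clones, which frees the incubator just as well. Then choose by a short, erastin-sensitive radiolabelled cystine uptake assay beside A549 and empty-vector cells, including both the blot match and several higher expressers.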